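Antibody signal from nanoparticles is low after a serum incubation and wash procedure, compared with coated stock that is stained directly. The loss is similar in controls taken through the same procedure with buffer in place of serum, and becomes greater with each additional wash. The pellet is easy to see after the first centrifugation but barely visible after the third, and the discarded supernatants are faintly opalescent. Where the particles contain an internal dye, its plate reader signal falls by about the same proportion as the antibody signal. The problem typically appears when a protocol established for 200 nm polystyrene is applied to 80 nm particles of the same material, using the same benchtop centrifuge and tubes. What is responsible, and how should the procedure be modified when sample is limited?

The particles are being discarded with the washes because they are not fully pelleted. Sedimentation rate scales with diameter squared, so 80 nm particles settle about six times more slowly than 200 nm ones, and polystyrene is barely denser than water. The matching dye loss indicates that staining per particle is intact.

With limited sample, optimise on spare dyed stock first:

- Spin about six times longer, or increase the force correspondingly. At 20,000 g, start with 60–90 minutes and use 100–200 µL to shorten the settling distance.
- Dilute serum before the first spin, since its density and viscosity slow pelleting, and allow extra time for the larger volume.
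- Use low-binding tubes, leave a little liquid over the pellet, and wash only as often as a serum-only blank shows is necessary.
- Keep every supernatant and measure its dye signal. This locates the loss and lets you recover the particles.

If recovery remains poor, try an ultracentrifuge at about 100,000 g for 30–45 minutes, checking that the pellet redisperses. A small size-exclusion column is gentler, although it dilutes the sample and large lipoproteins can coelute. Avoid standard sucrose cushions, on which polystyrene floats.

Report antibody signal relative to internal dye or particle count so that remaining losses do not look like reduced binding.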